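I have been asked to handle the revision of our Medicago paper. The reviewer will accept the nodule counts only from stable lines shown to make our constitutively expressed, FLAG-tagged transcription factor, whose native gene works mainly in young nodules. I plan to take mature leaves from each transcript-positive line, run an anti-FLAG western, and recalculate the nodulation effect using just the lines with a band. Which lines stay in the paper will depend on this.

Leaves could cost me good lines. Wheat overexpressing HA-tagged PLATZ1 has plenty of transcript in expanded leaves but no band, partly through proteasomal destruction, while apices and young stems blot positive. My own hunch is that it lasts longer there. In case our factor behaves similarly, I will first blot equal protein from one line's young nodules and leaves, with wild-type and positive controls, then screen whichever works. Lines still blank get their leaf protoplasts treated with 50 µM MG132 or DMSO alone and blotted at zero, two and four hours. Until then, every line stays in.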